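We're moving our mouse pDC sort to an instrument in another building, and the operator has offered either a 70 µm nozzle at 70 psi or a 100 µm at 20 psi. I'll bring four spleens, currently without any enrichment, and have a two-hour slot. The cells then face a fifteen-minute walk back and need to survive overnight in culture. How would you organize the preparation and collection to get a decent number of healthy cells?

Take the 100 µm nozzle at 20 psi, which is gentler on pDCs, and enrich beforehand. Four spleens give roughly 300 to 400 million cells, which would take over ten hours at 5,000 to 8,000 events per second.

Dissociate gently and use a negative-selection pDC kit. Depleting CD19 and CD3 cells is a cheaper alternative, but leaves more to sort. Block Fc receptors and stain for live, CD11b-negative, CD11c-intermediate, B220-positive, BST2-positive singlets. Avoid Siglec-H antibodies if you're measuring interferon, since they can dampen it. Bring the cells filtered, at 5 to 10 million per mL in cold PBS with 2% FCS and 1 mM EDTA, with compensation controls ready.

Collect into serum-coated polypropylene tubes containing medium with 20% FCS, and carry them back on ice. The walk is harmless. Plan on a few hundred thousand to a million pDCs.

Spin at 300 g for 8 minutes, recount, and plate 25,000 to 50,000 per round-bottom well in 200 µL complete RPMI with 50 µM 2-mercaptoethanol. Stimulate that day, because unstimulated pDCs die quickly.

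Try the enrichment on one spleen first to check recovery. If you can't enrich, book longer or bring fewer spleens, as even the 70 µm nozzle would struggle in two hours.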